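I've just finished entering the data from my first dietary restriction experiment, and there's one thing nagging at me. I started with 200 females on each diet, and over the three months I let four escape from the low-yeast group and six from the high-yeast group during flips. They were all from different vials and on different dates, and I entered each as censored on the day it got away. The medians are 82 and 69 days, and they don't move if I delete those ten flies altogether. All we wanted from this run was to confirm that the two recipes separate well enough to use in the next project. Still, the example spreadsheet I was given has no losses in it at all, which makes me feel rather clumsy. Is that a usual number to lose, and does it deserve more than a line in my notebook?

Yes, that's a usual number, and a line in your notebook is enough. Ten out of 400 is 2.5% over three months of flipping, which is tidy handling. The escapes were scattered across vials, dates and diets, and censoring each on the day it happened was exactly right.

You could write: "Four of 200 low-yeast and six of 200 high-yeast females escaped during transfers and were censored on the day of loss; excluding them leaves the medians unchanged at 82 and 69 days."

A gap of 13 days, about 19%, is a useful separation, so go ahead with those recipes.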